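When you compute hydrogen-bonded dimers in an electric field, the bond can strengthen without shortening. In water and linear hydrogen fluoride dimers, the hydrogen-bond length stays nearly flat up to about 2 V/Å, while binding grows above about 0.5 V/Å. Judging strength by length would miss that gain. Length remains the right measure for questions about geometry, and it does respond in the hydrogen sulfide dimer.

Above about 0.5 V/Å, expect strengthening in all three dimers under a static, uniform field along the donor bond, pointing toward the acceptor. It comes mainly from electrostatics, which supplies about half or more of the attraction, and a growing share of induction. Electron density in the contact rises too. Wavefunctions can stop converging around 1.5–2.5 V/Å. The threshold and length plateau are not established for liquids or other complexes, so compare length with energies there before using it as a proxy.

At each field F, optimize the dimer and its separate monomers, aligning each free monomer's dipole with the field, then calculate the binding energy:

D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F).

One workable method uses CCSD/aug-cc-pVTZ geometries and harmonic frequencies, with CCSD(T) energies extrapolated to the complete basis set limit. Zero-field monomers would count their own stabilization by the field as binding. They are right only without a field, or when you want the total energy change from free molecules outside it.

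D includes the cost of deforming and reorienting the monomers. At zero field and your working field, also compute the interaction energy, with same-field monomers frozen in their dimer geometries and orientations. If both energies show the same trend, D is enough. If they diverge, report both, since D describes overall stability and the interaction energy describes the contact.

Use the donor X–H stretching red shift from zero field as supporting evidence. It follows binding qualitatively at stronger fields, but near 0.5 V/Å the water and hydrogen fluoride dimers red-shift while binding barely changes. Charge transfer may link the shift to binding, though the field also acts directly on the X–H bond. Isolated molecules red-shift in an aligned field too, so subtract the monomer's shift and see whether the remainder follows the energies.

Above all, report hydrogen-bond strength as the binding energy against monomers in the same field.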